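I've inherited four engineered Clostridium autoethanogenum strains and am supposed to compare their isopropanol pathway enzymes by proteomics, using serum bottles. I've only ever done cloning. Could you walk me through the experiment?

Grow four independent bottles per strain, plus the parent, and have a proteomics core run label-free DIA. Talk to them first, and get hands-on training in anaerobic handling, pressurized bottles and carbon monoxide safety.

Verify the constructs, then revive the strains with selection in reduced PETC medium, around pH 5.8 and 37 °C. Inoculate 50 mL in 250 mL bottles at OD 0.05. Use syngas with shaking if that's your intended process, and keep it topped up. Fructose is easier for practice but changes expression. Discard bottles whose resazurin turns pink.

Run pilot growth curves, then harvest as each strain enters stationary phase. Enzyme levels that match early can diverge by then, and plasmid expression can fade despite selection. Yours may hold steady, so check with early exponential samples if affordable. Spin 20 mL cold, wash with PBS, and freeze at −80 °C. Send the pellets with your enzyme sequences.

Save supernatants to check enzyme levels against isopropanol and acetone titers, and ask for the native secondary alcohol dehydrogenase too, since it reduces acetone.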